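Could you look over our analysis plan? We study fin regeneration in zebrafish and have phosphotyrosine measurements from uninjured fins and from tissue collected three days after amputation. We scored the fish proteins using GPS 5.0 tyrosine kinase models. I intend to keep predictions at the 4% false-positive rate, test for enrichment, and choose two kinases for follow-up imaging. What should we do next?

Before committing to 4%, measure how much your substrate sets overlap at 15%, 9% and 4%. On human proteins, these models become harder to distinguish as you tighten, even across kinase families. Your two best hits could thus reflect one signal. Whether that carries over to zebrafish needs checking.

Use unfiltered scores from one reference proteome, restricted to known phosphotyrosines. For each kinase pair, divide the intersection by the union. Count kinases reaching roughly 0.5 with another, and map those links against family membership. Favour the cutoff with the lowest count that retains enough sites, starting with 15%.

Should tightening increase overlap, recalculate without the most widely assigned sites to look for a common core. Well-studied sites may attract the top scores of many models, although that explanation is unconfirmed. To look for such bias, group sites by number of database listings and compare kinases per site at 4% between adjacent groups, using Kolmogorov-Smirnov tests.

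Carry strongly overlapping kinases into follow-up as one candidate group. Separation alone does not show that an assignment is correct.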